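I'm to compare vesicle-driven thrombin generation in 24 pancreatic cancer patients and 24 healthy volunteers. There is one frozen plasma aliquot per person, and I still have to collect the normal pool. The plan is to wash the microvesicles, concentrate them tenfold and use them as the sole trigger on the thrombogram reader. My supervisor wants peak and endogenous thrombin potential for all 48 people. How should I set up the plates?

The volunteers dictate my conditions. Their vesicles are weak triggers, and the pool's tissue factor pathway inhibitor (TFPI) will damp them so that most curves won't finish in 90 minutes, even with no corn trypsin inhibitor (CTI). I'd see a gross difference in shape, but I'd have missing areas, inflated peaks and unreliable long lags. Dropping those people would skew my controls.

I need TFPI blocked and CTI absent, since blockade with CTI present still leaves curves unfinished. I'll collect the pool in Monovette 0.106 M citrate tubes, a workable low-activation choice, and incubate it with inhibitory C-terminal anti-TFPI antibody at 100 µg/mL for 15 minutes at 37°C. I won't add phospholipid, because it would blur the difference I'm after.

Each well gets 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin, then 10 minutes at 37°C before calcium and substrate. Calibrators get treated plasma too.

My pool may behave differently from others, so I'll check for a flat vesicle-free blank in treated plasma and a finished curve from my weakest volunteer. Once I have both, I'll run everyone this way.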